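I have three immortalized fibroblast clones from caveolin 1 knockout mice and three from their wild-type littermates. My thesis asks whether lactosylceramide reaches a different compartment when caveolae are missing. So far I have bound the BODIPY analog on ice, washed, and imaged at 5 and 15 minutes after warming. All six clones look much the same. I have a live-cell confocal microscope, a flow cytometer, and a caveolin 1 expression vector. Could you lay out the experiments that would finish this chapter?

The most important change is to keep lipid available for hours. Caveolae bud slowly, and other pathways probably dominate your early images, so those can look normal even in cells with a sorting defect. Simply extending the chase adds no lipid and may not reveal it.

1. Incubate every clone with 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, without removing the probe.
2. Wash and chase in probe-free medium for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red toward the end, and image live.
3. For each cell, divide background-corrected BODIPY intensity inside the LysoTracker mask by whole-cell intensity. Shift one channel by more than a punctum's width to estimate chance overlap.
4. Measure total retained probe by flow cytometry.
5. Repeat cold binding and 15-minute uptake on the same day. Agreement between genotypes argues against differences in labeling or early traffic.
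6. Rule out a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, then looking for lysosomal inclusions with 0.5 µM Nile red or electron microscopy.
7. Examine probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should be comparable across genotypes if missorting is responsible.

After loading, expect a perinuclear pool in wild-type cells, and use a marker before calling it Golgi. Knockouts should mostly lack that pool, have bright LysoTracker-positive puncta, and hold more lipid.

The supporting evidence is limited and mainly qualitative, and other labs have had mixed results. Check it yourself by asking whether all your clones agree and whether your vector reverses the change. State in the chapter that dose and duration have not been disentangled and that the minimum effective exposure is unknown. This assay does not give initial uptake rates or establish what happens at normal lipid levels or in mice.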